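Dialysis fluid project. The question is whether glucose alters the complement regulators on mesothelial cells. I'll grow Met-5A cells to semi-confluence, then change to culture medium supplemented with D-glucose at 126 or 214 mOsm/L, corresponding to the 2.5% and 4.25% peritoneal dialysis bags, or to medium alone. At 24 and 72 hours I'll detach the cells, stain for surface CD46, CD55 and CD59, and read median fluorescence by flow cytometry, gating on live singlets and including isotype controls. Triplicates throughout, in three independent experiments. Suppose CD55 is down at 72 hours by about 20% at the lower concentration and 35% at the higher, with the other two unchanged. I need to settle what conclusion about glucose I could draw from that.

Your cytometer reports antibody bound per surviving cell, so smaller cells or damage during detachment could lower the signal. However, general surface loss should also affect CD46 and CD59, and CD59 shares CD55's GPI anchor. With both unchanged and identical harvesting, a selective fall in surface CD55 is credible.

The harder question is what caused it. Your additions take the medium from roughly 290 mOsm/L to about 420 and 500. That is a substantial osmotic stress, enough to alter stress signalling, transcription and membrane trafficking, and plausibly to move one protein by 20 to 35%. If glucose had no specific action at all, you could still see this selective, dose-dependent result, because glucose and osmolarity rise together and medium alone controls for neither separately.

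You could conclude that hyperosmolar glucose-supplemented medium lowers surface CD55 on Met-5A cells at 72 hours. That is relevant to dialysis, but it does not establish a glucose-specific effect. Add mannitol arms at both concentrations, with measured osmolality matched, and ideally L-glucose too. A similar fall with these would point to osmotic stress, while a larger fall with D-glucose would support an additional effect of glucose itself.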